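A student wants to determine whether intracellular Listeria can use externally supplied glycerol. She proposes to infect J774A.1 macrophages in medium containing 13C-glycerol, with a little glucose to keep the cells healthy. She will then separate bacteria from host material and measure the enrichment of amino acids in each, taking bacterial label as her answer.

**1. What should she expect, and what would it mean?**

She should expect no label in either fraction, which is the outcome with as little as 2.5 mM glucose. The bacteria can nevertheless use glycerol. Her blank would establish only that little of the supplied compound became protein, and it would leave open their use of unlabelled glycerol from the host.

**2. How should she redesign the experiment?**

The essential change is to omit glucose throughout labelling. After growing the macrophages with glucose for three days, she should replace the medium with glucose-free RPMI containing 20 mM [U-13C3]glycerol, infect straight away, and harvest at six hours for separate host and bacterial analyses. This yields clear label in practice, although the recipe was not derived from a side-by-side test against medium with glucose.

**3. What does the change require of her monitoring and reporting?**

Going without glucose harms these macrophages, and it may push the bacteria to rely more on glycerol. She should therefore measure host viability during the six hours and state her conclusion specifically for glucose-deprived cells.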